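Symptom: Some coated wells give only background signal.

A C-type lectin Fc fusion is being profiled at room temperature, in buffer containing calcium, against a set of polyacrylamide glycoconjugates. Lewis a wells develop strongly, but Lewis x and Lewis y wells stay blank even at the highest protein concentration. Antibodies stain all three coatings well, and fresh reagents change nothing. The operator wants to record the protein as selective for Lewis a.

Action: Retest the panel on a second carrier first. Spacer, density and adsorption vary between conjugates, so your lectin may miss a glycan that an antibody reaches.

Coat albumin and polyacrylamide versions in neighboring wells at about 10 µg/ml. Titrate the protein at room temperature and 4°C, subtracting each bare carrier's signal. Also compare cells transfected with the relevant fucosyltransferases against empty-vector cells.

If only one version binds specifically and reproducibly, show both results and record presentation-dependent binding. Record a negative only if both fail at both temperatures, controls work and the cells do not contradict it.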